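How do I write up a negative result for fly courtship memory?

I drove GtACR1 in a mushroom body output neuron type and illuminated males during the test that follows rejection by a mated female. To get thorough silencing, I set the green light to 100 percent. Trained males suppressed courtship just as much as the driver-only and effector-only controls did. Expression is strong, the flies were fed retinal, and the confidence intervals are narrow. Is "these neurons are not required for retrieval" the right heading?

That heading goes beyond your data. So far, you detected no effect at one light dose, and a contribution remains possible.

Behavior does not have to change more as the light gets brighter. A silencing phenotype can be clear in dim light and gone at maximum, and with activation even the direction can flip. Membrane effects, circuit feedback and reactions to the light itself are all candidate explanations. Narrow intervals at 100 percent tell you nothing about 5 percent, so the essential next experiment is to go lower.

1. Test at least three widely separated intensities. A sensible start is 1, 5, 20 and 100 percent. If an effect appears only at one end, extend the range where possible.

2. Measure irradiance where the males stand, since percentages do not carry over between chambers. Log duration, pulse frequency and duty cycle, and change only intensity. Mean irradiance is peak irradiance multiplied by duty cycle.

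3. Include both genetic controls at every intensity, lighting only the retrieval test. Brightness may alter courtship itself, so your existing controls cannot serve for dimmer conditions.

4. At each level, subtract the control mean memory score from the experimental mean and give a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. Significance at one level but not another does not show that the levels differ.

5. Track walking. A male that moves poorly courts less and can appear to remember well.

6. Repeat any effective setting with new males, ideally recording the neurons at both effective and ineffective settings. Titrate again for any other driver or opsin.

Publish the whole series. A replicated deficit confined to dim light supports a role under those conditions. Negligible effects throughout, with verified inhibition, would justify your heading. Either outcome is possible, because the evidence for disappearing phenotypes is thin and bright light works well for some neurons.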